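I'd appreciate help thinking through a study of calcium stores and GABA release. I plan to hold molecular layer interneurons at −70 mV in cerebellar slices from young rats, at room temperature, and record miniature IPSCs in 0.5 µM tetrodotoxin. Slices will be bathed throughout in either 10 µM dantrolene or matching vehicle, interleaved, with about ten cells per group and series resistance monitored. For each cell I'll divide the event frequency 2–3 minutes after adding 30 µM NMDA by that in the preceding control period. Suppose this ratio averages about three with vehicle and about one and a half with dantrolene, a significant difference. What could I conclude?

We're comparing ratios, so let's look first at the denominators. Dantrolene is present during the control period, and a baseline shift need not cancel if NMDA adds a fixed number of events. Say vehicle takes us from 1 to 3 Hz. For the same 2 Hz increment to give a ratio of 1.5, dantrolene would have to quadruple the baseline. Inhibiting store release should, if anything, lower it, which would inflate the ratio. Our recorded baseline frequencies will show this directly.

Could dantrolene instead shrink events so that we miss them? A constant missed fraction cancels within each cell. It wouldn't cancel if NMDA raised the noise and selectively hid the smaller events, but we would need to lose an extra half of them. Miniature IPSCs in these young interneurons are generally large with a high-chloride pipette solution, so that is unlikely, and the amplitude distributions would reveal it. Solvent and time in the bath are already matched.

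We can therefore conclude that NMDA increases miniature GABA release and that dantrolene substantially reduces this effect, from a 200% to a 50% increase. That supports a contribution from ryanodine-sensitive calcium stores, most plausibly through calcium-induced calcium release in the presynaptic interneurons. It doesn't mean that stores supply exactly three quarters of the calcium, because release is nonlinear and the block may be partial. Nor does bath application tell us whether the NMDA receptors are on the terminals themselves. A blocking concentration of ryanodine would independently confirm the target.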